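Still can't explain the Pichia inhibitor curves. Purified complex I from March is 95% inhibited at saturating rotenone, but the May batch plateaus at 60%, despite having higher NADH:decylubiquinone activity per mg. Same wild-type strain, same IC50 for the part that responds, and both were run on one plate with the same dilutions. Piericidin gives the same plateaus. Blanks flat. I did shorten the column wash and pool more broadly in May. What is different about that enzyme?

My best bet is that the complex I is the same, and the May batch also contains an alternative NADH dehydrogenase (NDH-2). Pichia has these, they resist both inhibitors, and a trace could supply 40% of the rate. A shorter wash and broader pool could explain the carryover, and it fits both the higher specific activity and the unchanged IC50.

The quickest test is to run both batches with 100 µM deamino-NADH, with and without rotenone. Complex I uses it well and NDH-2 poorly, so May should return to about 95% inhibition. You can also compare rotenone-sensitive activity per mg from the existing plate: if May's total is up to about 1.6 times March's, the contaminant could explain the whole increase. Look for an extra band near 60 kDa on SDS-PAGE too.

If the resistant rate survives with deamino-NADH, the next candidate is damaged complex I or a detached peripheral arm reducing quinone at the flavin. Blue native PAGE with an NADH/NBT stain should show the smaller fragments. Mass spectrometry can settle it if needed, since a clean Coomassie or native gel wouldn't exclude a trace of NDH-2.

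If deamino-NADH restores inhibition, use it for these curves from now on, and May is usable as it is. If you need cleaner protein, rerun it on Superose 6, assay each fraction using NADH with and without rotenone, and pool only those at least 90% sensitive. If the activities won't separate, rebind it to the original column and wash fully, though NDH-2 may persist through both steps. Next prep, restore the March wash and check sensitivity with NADH before pooling, since carryover can vary from batch to batch.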